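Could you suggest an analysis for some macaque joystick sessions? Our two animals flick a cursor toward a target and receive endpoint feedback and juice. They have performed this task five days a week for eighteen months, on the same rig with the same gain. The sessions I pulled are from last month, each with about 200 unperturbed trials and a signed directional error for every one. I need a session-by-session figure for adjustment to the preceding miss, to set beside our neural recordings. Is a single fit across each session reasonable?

Yes, one fit per complete session is appropriate. The thing I looked for in your description was a new controller or a changed gain. Either would create an initial run of big, same-direction errors, and the fitted rate would partly reflect acquisition unless you searched out the settled portion. After eighteen months at one gain, these monkeys finished that learning long before your sample begins, so the early trials are as useful as the late ones.

I would proceed as follows. Pair each trial with its successor, without pairing across days. Estimate e[t+1] − e[t] = b0 + b1·e[t] on all pairs, using bisquare weights to limit the effect of an occasional fumbled flick. Store −b1, its confidence interval and the trial count next to that session's neural measure.

Then build a reference distribution by repeatedly permuting the session's errors and rerunning the fit. Unrelated errors give a rate of roughly one even when the animal corrects nothing, so present your figure as an index relative to that reference. A literal fraction corrected would require an explicit noise model.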